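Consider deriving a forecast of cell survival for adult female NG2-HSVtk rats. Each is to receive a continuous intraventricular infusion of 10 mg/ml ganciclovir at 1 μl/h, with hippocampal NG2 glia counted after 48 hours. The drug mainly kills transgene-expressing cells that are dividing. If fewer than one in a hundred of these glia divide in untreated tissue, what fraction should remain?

Prepare for near-total loss, and measure it. If each interval kills a fraction f, survival after n intervals, ignoring births, is (1 − f)ⁿ. Setting f to the resting division rate assumes that only dividing cells die and that their deaths provoke no further division. In males of this line, that forecast fails: over 99% disappear within two days, with substantial neuronal damage. This isn't established for females, and labs' results differ. So infuse transgenic female littermates with drug or vehicle for two days, and take survival as the treated-to-vehicle ratio of NG2+/Olig2+ density on the infused side.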